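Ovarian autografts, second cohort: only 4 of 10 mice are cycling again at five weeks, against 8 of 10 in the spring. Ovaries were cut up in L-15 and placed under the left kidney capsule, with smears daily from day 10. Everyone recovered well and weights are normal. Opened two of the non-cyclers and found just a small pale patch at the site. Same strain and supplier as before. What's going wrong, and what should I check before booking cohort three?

My best bet is that the tissue died before it revascularized, through a change in handling or fragment size. A small pale patch fits a scarred remnant, and the healthy animals point to a local problem. That said, 4 of 10 against 8 of 10 could be chance (Fisher's p is about 0.17), so I'd tighten the method before redesigning it.

Look first at time out of the body, temperature and size. Tissue left warming or drying under the lamp loses follicles, as do crushed or oversized pieces. Cut pieces of about 1 mm with a fresh blade, keep them submerged in fresh, cold L-15, and graft within 10 to 15 minutes. Keep L-15 out of the CO2 incubator, where it turns acidic.

Next comes too little ovary staying in place. Pieces can slip out as the kidney goes back, and fat is easily grafted by mistake. Trim off the fat and bursa, push the pieces well away from the nick, and count them before closing.

Third, the grafts may work while the smears look acyclic. Group housing without male odour can prolong diestrus, and rough daily sampling can cause pseudopregnancy. Use gentle lavage, add soiled male bedding, and check the room's light timer.

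The quickest way to separate these is to weigh the uterus and serially section the graft site in the remaining non-cyclers, with a cycler for comparison, plus those two kidneys if you kept them. A thin uterus with scarred ovarian stroma means graft death, while no ovarian tissue suggests displacement. A plump uterus with large follicles or corpora lutea means the graft works. Also compare operator, mouse age, medium lot and surgery order with spring.

Before booking cohort three, graft three or four mice with timed handling and look for vascularized tissue and healthy follicles at two weeks. If those fail, try intact half ovaries from young syngeneic donors to separate tissue quality from technique.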